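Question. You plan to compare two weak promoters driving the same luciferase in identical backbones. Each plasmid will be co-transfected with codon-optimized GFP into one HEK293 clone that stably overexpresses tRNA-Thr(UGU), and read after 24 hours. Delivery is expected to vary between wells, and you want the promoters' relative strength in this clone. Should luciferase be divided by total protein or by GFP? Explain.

Model answer. Differences in vector context can confound promoter comparisons, but these backbones are identical. More interesting is the use of a translated reference in cells with altered translation. A reference misleads when the variable under test changes it as well. Extra tRNA-Thr(UGU) does increase optimized GFP in HEK293 cells, despite its having almost no matching codons. A comparison across tRNA doses would therefore understate the target's gain, and would need total protein as its denominator.

That error requires tRNA supply to differ between the groups. Here every well contains the same clone, and only the promoter changes. Whatever help the tRNA gives GFP is present on both sides, as is any help it gives the shared luciferase coding sequence.

Delivery does vary, and GFP tracks it whereas total protein cannot. Divide background-subtracted luciferase by GFP in each well, average independent transfections, and compare the two promoters.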